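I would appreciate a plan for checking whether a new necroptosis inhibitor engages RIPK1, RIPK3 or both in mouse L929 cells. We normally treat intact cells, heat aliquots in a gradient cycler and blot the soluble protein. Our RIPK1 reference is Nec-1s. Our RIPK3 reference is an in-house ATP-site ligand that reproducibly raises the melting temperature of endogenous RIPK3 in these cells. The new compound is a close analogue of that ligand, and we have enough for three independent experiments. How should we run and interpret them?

Go ahead with your usual cellular thermal shift assay for both kinases. This design fails for RIPK3 when it relies on GSK′872, which binds the purified kinase but leaves the endogenous protein's curve overlapping with vehicle. In that case, recombinant assays have to decide binding. Your reference already shifts RIPK3 in the cells you will use, so you have the positive control you need.

1. Divide one culture among vehicle, Nec-1s, your RIPK3 reference and the new compound. Treat for one hour, using 20 µM new compound and your established reference concentrations. Match the DMSO content throughout.

2. Heat equal aliquots for three minutes, covering 44–52 °C for RIPK1 and initially 49–57 °C for mouse RIPK3. Center the ranges on your vehicle curves, and keep an unheated aliquot of each treatment.

3. Cool and lyse the cells, spin out the aggregates, and blot equal volumes of supernatant for each kinase. Keep the signals within the linear range of detection.

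4. Express each band as a fraction of its unheated sample. Fit a sigmoid against temperature to obtain the midpoint, Tm, and calculate ΔTm = Tm(treated) − Tm(vehicle).

5. Perform the experiment on three separate cultures, and report the individual shifts with their mean and uncertainty. In each run, confirm that Nec-1s moved RIPK1 and your reference moved RIPK3. Repeat any run in which the relevant control failed.

6. Interpret each kinase separately. Reproducible stabilization of both supports dual engagement. If only one shifts while both controls respond, report engagement of that kinase and no detectable engagement of the other at 20 µM.

As with any thermal shift experiment, the size of the shift is not a direct measure of affinity, so avoid ranking the two targets by degrees gained.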